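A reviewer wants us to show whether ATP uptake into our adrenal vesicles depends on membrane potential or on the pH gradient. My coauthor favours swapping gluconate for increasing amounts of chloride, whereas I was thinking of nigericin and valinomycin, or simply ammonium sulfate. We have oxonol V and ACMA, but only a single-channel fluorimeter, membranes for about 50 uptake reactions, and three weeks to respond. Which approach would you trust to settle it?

I'd trust nigericin and valinomycin. Chloride shifts both gradients, activates uptake at low concentrations and suppresses it at high ones even while most of the potential remains, so that swap could mimic potential dependence. Use ammonium acetate, because sulfate itself inhibits uptake.

Equilibrate vesicles in about 100 mM potassium gluconate. Fix chloride near its optimum, which rises with ATP (try 5 mM for 1 mM ATP, or 10 to 20 mM for 5 mM ATP). Compare vehicle, 1 µM nigericin (removes the pH gradient), 1 µM valinomycin (removes the potential), both, 10 mM ammonium acetate (independently removes the pH gradient) and an ice blank. Triplicates on two days, within linear uptake, take 36 reactions.

First use the spare membranes to check uptake at that chloride and confirm selectivity with oxonol V and ACMA in separate runs, so one channel suffices. Valinomycin can interfere with oxonol, so cross-check with 10 mM thiocyanate if needed.

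Inhibition by valinomycin, but not nigericin or ammonium, shows dependence on potential, as I'd expect. The reverse implicates pH, and partial inhibition by each suggests both contribute.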